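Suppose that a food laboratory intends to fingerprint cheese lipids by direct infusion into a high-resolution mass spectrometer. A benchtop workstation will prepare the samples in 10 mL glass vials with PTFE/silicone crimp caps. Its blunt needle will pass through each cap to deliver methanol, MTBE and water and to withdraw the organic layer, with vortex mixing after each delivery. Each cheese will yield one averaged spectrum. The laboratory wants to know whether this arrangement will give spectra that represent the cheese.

The closure should be tested before any fingerprint is trusted. PTFE/silicone septa that are repeatedly pierced and vortexed with MTBE release intense polysiloxanes, despite their inert facing. Unbacked PTFE discs lower the peaks more than 100-fold. This is established for one robot using 2 mL vials and LC-MS, so a different workstation with larger vials needs its own comparison. Infusing clean solvent will not serve, because that solvent has never been shaken under a pierced cap.

1. Prepare two sets of vials without cheese. Close one with the existing caps and the other with plain PTFE discs.
2. Take both through the complete program, including every puncture and mixing step, and infuse them under identical conditions.
3. Find the series of ions separated by 74.019 Da, and compare its intensity between the sets.
4. If the discs lower it sharply, change to them. Do not settle for PTFE/red rubber, which gives only about a tenfold reduction.
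5. With the discs, install a conical side-port needle (point style 5). A blunt needle occasionally cuts out a core that blocks the syringe or falls into the sample. The side-port needle works consistently, though the evidence is qualitative.
6. Allow for the fact that discs do not reseal. Add labeled internal standards beforehand and keep waiting vials at 4°C. Weigh a pierced vial of solvent at the start and end of the longest wait, because ratios to standards can conceal solvent loss. If the loss matters, first try shortening that wait.

How much polysiloxanes alter lipid signals is not established, so deleting their peaks afterward cannot be assumed to restore the fingerprint. Let the blanks decide. If both sets are low, retain the crimp caps. If both are high, investigate the solvents, other vials and infusion line. If only the silicone-backed set is high, run the cheeses with discs and the side-port needle.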